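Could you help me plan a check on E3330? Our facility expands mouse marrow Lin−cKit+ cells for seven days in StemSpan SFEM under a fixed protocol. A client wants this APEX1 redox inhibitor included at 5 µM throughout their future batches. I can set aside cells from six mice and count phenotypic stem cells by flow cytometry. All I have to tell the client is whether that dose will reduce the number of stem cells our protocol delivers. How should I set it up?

The usual approach is to compare drug with vehicle in SFEM, and its flaw is that it can make a target look dispensable when it is not. APEX1 redox inhibitors cause no detectable expansion defect in mouse cells in SFEM, yet they roughly halve stem cell yield in polyvinyl alcohol (PVA) medium. Anyone asking whether these cells need APEX1 redox activity should therefore use PVA.

You, however, only need to know whether one dose harms cells in your own SFEM protocol. Whatever causes the difference between the media, the client's batches will experience the same conditions as your test. SFEM is the right medium, so go ahead as usual.

1. Keep the six donors separate, and divide each one's cells equally between 5 µM E3330 and a matching volume of vehicle.

2. Follow your production protocol for seeding density, cytokines, oxygen and feeding. Include drug or vehicle in all fresh medium, just as you would for the client.

3. On days 3 and 7, stain for live Lin−Sca-1+cKit+CD150+CD48− cells. Use counting beads to obtain the absolute number per culture, correcting for any cells removed earlier. A percentage will not do, because it can rise while the number falls.

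4. For each donor, calculate R = drug count / vehicle count on day 7, when the batch would be delivered.

5. Average log(R) across donors, calculate its 95% confidence interval, and convert both back to ratios. Compare the interval with the largest loss the client will accept, agreed before you start.

Expect R to be close to 1. If the interval excludes an unacceptable loss, tell the client that 5 µM E3330 preserves phenotypic stem cell yield in your SFEM protocol, and add it to their batches.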